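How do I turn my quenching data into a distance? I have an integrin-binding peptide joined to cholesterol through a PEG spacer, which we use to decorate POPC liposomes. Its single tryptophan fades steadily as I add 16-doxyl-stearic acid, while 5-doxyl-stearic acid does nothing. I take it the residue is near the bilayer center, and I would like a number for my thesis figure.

That pattern cannot give you a distance. Buried tryptophans usually respond to both probes. Yours may be at the surface, probably reached by 16-doxyl groups snorkeling upward, so your figure could be 1–2 nm too deep. Snorkeling is an inference and does not fully explain the silent 5-doxyl, so check that both probes entered the liposomes.

Your key experiment is an acrylamide titration with and without liposomes, exciting at 290 nm. Fit I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched intensity and [Q] is acrylamide concentration. Burial cuts Ksv sharply, whereas keeping roughly 60% or more suggests exposure. Run untagged peptide too, since Ksv can fall without binding.

Next, compare spectra. Brighter, bluer emission favors burial, while a peak near 350 nm favors exposure.

Free peptide also looks exposed, so confirm binding with di-8-ANEPPS-labeled liposomes. Look for a saturating change in the 455/525 nm excitation ratio at 670 nm emission.

If the peptide binds and stays accessible, draw cholesterol inside the bilayer and tryptophan at or just above the headgroups.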